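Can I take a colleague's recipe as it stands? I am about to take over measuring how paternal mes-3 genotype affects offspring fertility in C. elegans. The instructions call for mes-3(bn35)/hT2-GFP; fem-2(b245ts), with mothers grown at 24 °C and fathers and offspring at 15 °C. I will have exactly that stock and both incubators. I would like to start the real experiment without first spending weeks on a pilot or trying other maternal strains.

Yes, I can rely on it, because these are the very conditions in which the effect holds. With these mothers, a father lacking MES-3 leaves most of his hermaphrodite offspring sterile, about 90% of homozygotes and even about 75% of heterozygotes. The same genotypes are largely fertile when the father is heterozygous.

It is unsettled whether fem-2 itself sensitizes the offspring or whether something accompanying it does, such as the mother's warm development. The recipe preserves both, so it works either way. Swapping in a handier female would need a comparison, since both maternal mutations reportedly matter and I might misread fertile broods as zygotic rescue.

I will move L4s from 15 °C to 24 °C and use their feminized daughters that show GFP. Fathers will come from the cool stock, with first-generation GFP-negative males as the test group and heterozygotes as the built-in control. Broods will stay at 15 °C, and I will compare fathers separately for each offspring genotype. I am skipping the pilot and starting the full experiment.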